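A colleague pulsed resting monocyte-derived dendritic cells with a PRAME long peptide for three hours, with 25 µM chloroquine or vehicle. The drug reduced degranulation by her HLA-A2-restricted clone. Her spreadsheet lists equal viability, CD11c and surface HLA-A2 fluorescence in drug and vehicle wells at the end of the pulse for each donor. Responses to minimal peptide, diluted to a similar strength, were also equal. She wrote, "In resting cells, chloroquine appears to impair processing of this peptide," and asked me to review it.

Her reading is sound. Chloroquine results become ambiguous when the drug lowers surface MHC-I, a loss that abundant control peptide can hide. Here, HLA-A2 was measured after the very treatment used in the assay and held steady in each donor, as did the response to dilute peptide. A shortage of presenting molecules therefore does not explain the weaker degranulation. Her sentence concerns resting cells only, so it makes no assumption about the route under TLR4 stimulation. I told her to keep it as written and go ahead with the figure.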